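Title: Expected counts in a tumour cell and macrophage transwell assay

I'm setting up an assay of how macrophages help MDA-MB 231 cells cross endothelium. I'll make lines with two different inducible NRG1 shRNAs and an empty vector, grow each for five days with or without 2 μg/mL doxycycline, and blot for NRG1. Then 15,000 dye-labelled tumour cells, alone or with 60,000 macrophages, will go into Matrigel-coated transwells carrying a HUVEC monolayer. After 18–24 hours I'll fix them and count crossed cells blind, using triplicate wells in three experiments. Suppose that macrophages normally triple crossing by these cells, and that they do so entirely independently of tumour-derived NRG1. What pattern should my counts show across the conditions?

Let's start with what we actually count, which is dye-positive cells beyond the endothelium. Macrophages could pick up labelled debris and cross too, and they outnumber tumour cells four to one. To distort the result, though, many would have to pass for whole tumour cells. Ingested dye usually looks punctate rather than filling the cell, so this should be a small error, and similar across lines.

Could doxycycline imitate an NRG1 effect? It can inhibit metalloproteinases and mitochondrial translation, but 2 μg/mL is only about 4 μM, below the concentrations usually needed for substantial direct protease inhibition. Five days might slow the cells slightly, but we seed equal numbers for a short assay, and the treated empty vector would show the same shift.

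If NRG1 plays no part, then, removing it leaves the macrophage boost intact. We should see NRG1 fall on the blot only in the two induced shRNA lines, while macrophages give roughly three times the tumour-only count in all three lines, with or without doxycycline. Baselines may differ a little between lines, and would fall with knockdown if NRG1 aids unassisted crossing, but the ratio should stay near three throughout.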